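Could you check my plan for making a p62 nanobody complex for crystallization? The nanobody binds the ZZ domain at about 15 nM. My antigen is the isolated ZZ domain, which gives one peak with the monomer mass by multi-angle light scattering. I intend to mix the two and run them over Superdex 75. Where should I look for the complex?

Look earlier than either free component. A binder can make full-length p62 elute later by breaking up its PB1-dependent oligomers, even from a distant epitope. Your construct lacks PB1 and is a measured monomer, so it has no assembly to lose, and binding will simply make a larger particle. Mix in about 1.2 equivalents of nanobody, run the mixture, and compare it with each protein alone. Check the new, earlier peak on a gel for both components, then pool it, leaving out the trailing free nanobody.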